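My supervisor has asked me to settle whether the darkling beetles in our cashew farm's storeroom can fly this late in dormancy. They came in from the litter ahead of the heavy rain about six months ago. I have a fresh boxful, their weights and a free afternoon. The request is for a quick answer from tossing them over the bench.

Dormant darkling beetles can be fully able to fly yet do nothing when tossed. A bench covered in fallen beetles would therefore settle nothing. Mine came indoors to escape rain, so I'll exploit that dislike.

I'll maroon about 20 on a wet earthen tile, half sunk in water and well away from the tray's rim. To get dry, they should have to take off. I'll count flights out of the number tested, keeping water entries distinct. Nobody knows how many fliers this overlooks, so any that sit tight go down only as "no flight seen".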